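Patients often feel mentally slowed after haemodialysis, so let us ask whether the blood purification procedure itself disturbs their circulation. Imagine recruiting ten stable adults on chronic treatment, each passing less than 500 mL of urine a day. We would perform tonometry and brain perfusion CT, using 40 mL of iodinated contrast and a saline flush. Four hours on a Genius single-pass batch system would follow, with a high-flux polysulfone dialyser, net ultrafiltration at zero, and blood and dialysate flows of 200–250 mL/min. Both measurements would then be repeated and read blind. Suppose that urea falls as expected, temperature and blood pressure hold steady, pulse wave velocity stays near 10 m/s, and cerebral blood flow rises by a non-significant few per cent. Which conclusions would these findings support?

Your design depends on separating purification from fluid removal, so I would first check whether volume really stays constant. Genius uses a rigid, completely filled tank, with spent dialysate replacing the fresh fluid withdrawn, which leaves little room for hidden imbalance. Contrast, the water it draws in and the flush add roughly 100–200 mL to the circulation, and priming or rinse-back adds a few hundred more. Against that, urine removes under about 85 mL in four hours and insensible losses roughly 100–150 mL. The net change is probably a few hundred millilitres, much of it spread through some 15 L of extracellular fluid, compared with 2–3 L removed in an ordinary session. That is unlikely to conceal a substantial effect.

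Could the batch run out, making this a weak exposure? Four hours at your flows uses 48–60 L from a usual tank of 75–90 L, so spent fluid should remain largely below the fresh layer. The expected urea fall confirms that purification occurred. Contrast is also readily cleared by this membrane, and the second scan measures enhancement above its own baseline.

The remaining issue is what two snapshots can detect. Perfusion CT varies by roughly 10–15% on repetition, giving an uncertainty of roughly 7–11% either way for the mean change in ten people. An observed rise of a few per cent therefore argues against a sustained fall of 10–15%, although a small shift or an early dip that recovered could be missed.

The findings would support the conclusion that, in stable patients, a session without net ultrafiltration causes no large change in cerebral blood flow, arterial stiffness or blood pressure by its end. A sustained global perfusion deficit from purification itself becomes an unlikely explanation for mental slowing. They would not establish that ultrafiltration is responsible, or exclude osmotic effects on the brain, since neither was tested.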